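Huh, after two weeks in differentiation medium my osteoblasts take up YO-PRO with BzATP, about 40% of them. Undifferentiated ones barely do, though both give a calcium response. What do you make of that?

Most likely, differentiation has increased functional P2X7 in a subset of your cells. That fits with what is known about osteoblast cultures, where only a subpopulation typically shows pore formation.

The calcium result doesn't conflict with this. BzATP also activates other P2 receptors, and calcium imaging is much more sensitive than dye uptake. Your undifferentiated cells could therefore be responding through P2X4 or P2Y receptors, or have enough P2X7 for a calcium signal but too little for visible uptake. Less likely, receptor levels are unchanged and splice variants or membrane cholesterol are altering permeability.

I would compare both stages this way, starting with the antagonist:

- Preincubate with 10 µM A-740003 for 15 to 30 minutes and repeat both assays. If uptake disappears but the undifferentiated calcium response survives, that response comes from another receptor. If both disappear, both stages have functional P2X7.
- Look at your existing calcium traces. A sustained plateau favors P2X7, while a brief spike that persists in calcium-free buffer suggests P2Y-driven store release.
- Run YO-PRO without BzATP and count only nuclear staining, since older cultures contain more dying cells and matrix background.
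- Measure P2X7 by qPCR and western blot at days 0, 7 and 14. If it stays flat, check surface levels by biotinylation.
- Include undifferentiated cells grown for the same two weeks, to separate differentiation from age and density.

Wash both cultures into the same warm, low-divalent buffer, because calcium and magnesium inhibit P2X7. Try 30, 100 and 300 µM BzATP with 1 to 2 µM YO-PRO for 15 minutes to see whether 40% is really the ceiling, particularly with mouse cells, whose receptor is less sensitive.

It is also worth staining the same fields for alkaline phosphatase afterward. If the responders are the positive cells or cluster around nodules, you have a much more direct link between pore activity and osteoblast maturation.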